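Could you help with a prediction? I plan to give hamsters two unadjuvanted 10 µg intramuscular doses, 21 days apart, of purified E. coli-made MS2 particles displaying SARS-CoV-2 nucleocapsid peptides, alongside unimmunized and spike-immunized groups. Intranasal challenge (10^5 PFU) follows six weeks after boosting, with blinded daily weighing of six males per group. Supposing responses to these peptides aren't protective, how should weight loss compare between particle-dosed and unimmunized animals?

The two groups should lose about the same amount of weight on the same schedule. As a rough expectation, both will fall 10 to 15% by days 5 to 7 and recover during the second week, while an effective spike vaccine should give a smaller loss and earlier recovery.

The carrier could in principle protect nonspecifically, since MS2 particles made in E. coli can contain RNA and residual endotoxin that stimulate innate immunity. To affect weight loss, though, that response would need to be active in the airways at challenge. Interferon and inflammatory responses to a 10 µg intramuscular dose subside within days, and you are waiting six weeks. Longer-lasting innate training is associated mainly with live or persistent stimuli, and a small dose of nonreplicating particles in muscle is unlikely to blunt a challenge of this size. Antibodies and T cells against MS2 will persist, but they do not recognise SARS-CoV-2.

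With six animals per group, expect overlapping curves, separated by no more than a few percentage points of ordinary variation.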